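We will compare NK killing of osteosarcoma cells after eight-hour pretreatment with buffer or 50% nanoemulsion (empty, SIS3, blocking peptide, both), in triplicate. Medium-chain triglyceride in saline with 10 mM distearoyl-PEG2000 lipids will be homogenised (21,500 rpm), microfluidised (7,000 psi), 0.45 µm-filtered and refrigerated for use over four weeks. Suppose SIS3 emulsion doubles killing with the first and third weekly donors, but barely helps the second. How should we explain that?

I notice that donor and emulsion age change together, so I first wonder whether the droplets merged or lost their SIS3 in the refrigerator. To explain the second result, the preparation would have to lose most of its activity by week two. But coalescence, drug crystallisation and chemical degradation are progressive, and the same material doubled killing again in week three. That recovery argues strongly against deterioration. The formulation also favours stability, since 10 mM PEG lipid provides a generous steric coating and the triglyceride is too insoluble in water to ripen quickly.

Could reversible creaming have produced one weak aliquot? For an assumed 200 nm droplet of oil only slightly less dense than saline, I roughly estimate a rise of half a millimetre per week, which diffusion and ordinary handling would largely undo. That is far too little to remove most of the dose.

That leaves me with the NK cells, which come from a different person each week. SIS3 inhibits Smad3, so its benefit depends on how far TGF-beta signalling limits killing in that pairing of effector and tumour. Donors differ in activating receptors, KIR and HLA relationships, baseline cytotoxicity and sensitivity to suppression, easily enough to turn a doubling into a small change. I would look at the second donor's buffer and empty-emulsion wells. High killing there would suggest little room for improvement, while very low killing throughout would suggest weak effectors or a restraint that SIS3 does not relieve.

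I would explain the pattern as most likely donor-to-donor variation in NK responsiveness, with storage failure a poor fit. I would report each donor separately against the matched empty emulsion, saying that SIS3 roughly doubled killing in two of three donors. These results cannot say whether the second donor's weak response is a lasting trait or a feature of that day's cell preparation.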